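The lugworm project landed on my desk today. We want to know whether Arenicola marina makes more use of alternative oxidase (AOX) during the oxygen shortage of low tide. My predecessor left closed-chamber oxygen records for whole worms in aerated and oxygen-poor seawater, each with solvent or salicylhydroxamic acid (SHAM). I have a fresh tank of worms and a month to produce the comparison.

My first impulse is to subtract SHAM from vehicle, but that assumes all other oxygen use holds still. In an unstressed animal with AOX, a high dose of SHAM or cyanide alone can double consumption or more. Under stress, the rise can disappear or become a fall. I could mistake that switch for AOX turning on at low tide.

What I most need is SHAM's effect with potassium cyanide (KCN) already blocking the main pathway, so I must run new worms.

First I will try several doses, with SHAM both alone and alongside KCN, and take the lowest that maximally suppresses cyanide-resistant respiration. Labs disagree about stimulation, so this also checks whether lugworms show it. There may be no effective dose without it.

Then I will run vehicle, SHAM, KCN and both at each oxygen level, with about ten worms per group. Solvent, pH and exposure time must match throughout. Each treatment gets a worm-free blank, although blanks cannot capture tissue-dependent chemistry.

My model will include the drug-by-oxygen interaction, body mass and date. Single-drug effects will appear as signed changes from the corresponding vehicle.

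The main result will be apparent AOX capacity, rate(KCN) − rate(KCN + SHAM), with the combined-treatment rate shown as residual consumption. Capacity could exceed the whole vehicle rate, and it assumes SHAM is specific. Learning how much the worms normally use would take oxygen isotope discrimination.

I will give no percentages if either drug stimulates or the separate reductions sum to well above 100%. Nor will I read an unchanged SHAM rate as inactivity, since effects can cancel.

Finally, I will see whether catalase suppresses any SHAM rise, implicating peroxide, and measure touch responses and oxidative damage. Pinning those effects on AOX would need a second inhibitor or a knockout.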